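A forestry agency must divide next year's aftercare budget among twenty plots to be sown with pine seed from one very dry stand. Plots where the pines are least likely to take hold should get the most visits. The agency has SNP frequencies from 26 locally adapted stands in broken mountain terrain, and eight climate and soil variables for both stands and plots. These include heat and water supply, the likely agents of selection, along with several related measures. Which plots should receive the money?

Selection shifts allele frequencies along a few environmental drivers, and any variable correlated with a driver carries much the same signal. The budget depends on how we estimate those shifts.

Write the centered frequencies at L SNPs in n stands as Y = XBᵀ + UVᵀ + E. Here X holds standardized environments, B their effects, UVᵀ shared ancestry and E noise. This is a latent factor mixed model.

Moving seed through an environmental difference d changes the locally expected frequencies by Bd. Their mean squared change is the geometric offset, dᵀBᵀBd/L.

With B known, redundant variables would be harmless. But B is estimated. Ignoring ancestry and shrinkage, jointly fitted coefficients have error covariance of about σ²R⁻¹/n, where R is the environmental correlation matrix and σ² the noise variance. On average, this adds σ²dᵀR⁻¹d/n to the offset. Correlation makes R⁻¹ large in some directions, and small n does little to damp it. Plots are thus inflated unequally, which can reorder them.

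Fitting one variable at a time avoids inverting R. Each coefficient then absorbs its correlated partners' effects, but is steadier. With few stands in patchy terrain, and the drivers measured, that trade can be worthwhile. The procedure follows.

1. Standardize stand variables and transform the plots identically.
2. Select K factors from a genetic PCA, and use all SNPs passing quality and frequency filters.
3. In LEA, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each of the eight variables.
4. Join the outputs as the columns of B.
5. Evaluate dᵀBᵀBd/L for each plot. Adding eight single-variable offsets would lose the cross terms.
6. Give the highest-scoring plots priority for aftercare, without treating scores as failure rates.

The algebra does not guarantee better rankings, and real-world validation is lacking. Repeat with each stand withheld, compare with squared Euclidean distance, and reserve some money for plots whose positions shift.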